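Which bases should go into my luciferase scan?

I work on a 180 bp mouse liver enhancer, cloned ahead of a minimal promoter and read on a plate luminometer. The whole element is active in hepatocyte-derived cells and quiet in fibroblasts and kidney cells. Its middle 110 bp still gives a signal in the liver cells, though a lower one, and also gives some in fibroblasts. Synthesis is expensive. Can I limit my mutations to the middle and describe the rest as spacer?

The usual first move is to scan the smallest active piece, but that could miss sequence the whole enhancer needs. Cutting ends off changes spacing and junctions, whereas replacing them keeps the length, and the outcomes can be opposite. Your middle piece could work alone yet be silent between substituted ends. Its fibroblast signal already suggests that it is regulated differently from its parent.

1. Take the shortest fragment that remains liver-specific as your reference. Include bases beyond the conserved block, since strict alignments can miss functional edges.

2. Measure every truncation in each cell type separately, and test the middle piece reversed as well. A weaker or less selective fragment cannot stand in for the reference.

3. Spend your money here first. Delete the left end, the right end and both. Then make three matching constructs in which those bases are replaced by unrelated sequence of equal length. Run all six beside the reference, and be prepared for background readings despite an untouched middle.

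4. Split the middle and mutate it in blocks. One part may activate broadly while another restrains it.

5. Rebuild the informative mutations in the reference, and attach each claim of necessity or sufficiency to the construct that supports it.

6. If replacement kills a signal that deletion spares, don't assume that your filler created a repressor site. That is less likely if each end silences the reporter when replaced separately. Try a second filler and native fragments of intermediate length, which can be silent even when shorter ones work. Confirm negatives in independent transfections, with a cotransfected control reporter and the intact enhancer on the same plate.

The evidence for such disagreement is narrow, so I can't say how likely it is for you, or whether the chromosomal enhancer would behave alike. Step 3 will tell you whether "spacer" is a fair description in your assay.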